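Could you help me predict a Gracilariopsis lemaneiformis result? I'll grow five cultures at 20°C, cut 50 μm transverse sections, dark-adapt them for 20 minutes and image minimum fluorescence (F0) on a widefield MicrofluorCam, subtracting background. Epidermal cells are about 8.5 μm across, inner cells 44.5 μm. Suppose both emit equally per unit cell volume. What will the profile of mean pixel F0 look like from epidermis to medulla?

The profile should be roughly flat from epidermis to medulla.

It is tempting to expect the inner cells to look about five times brighter because they are about five times thicker. However, a widefield pixel collects light through the whole section, and that is 50 μm deep everywhere. An epidermal pixel looks through roughly six stacked small cells, while a medullary pixel looks through about one large one. Both sample a similar volume, so equal emission per volume gives similar mean F0.

Expect local dips at cell walls or cells emptied by cutting, and a fall at the outer edge, where pixels only partly cover tissue.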